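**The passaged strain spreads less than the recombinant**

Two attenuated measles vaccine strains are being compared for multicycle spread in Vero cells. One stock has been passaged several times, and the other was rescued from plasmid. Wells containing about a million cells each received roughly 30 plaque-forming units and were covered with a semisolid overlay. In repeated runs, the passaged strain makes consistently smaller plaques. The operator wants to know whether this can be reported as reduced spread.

Data like these arise when one infectious unit enters a cell and its progeny move outward through neighboring cells, so each isolated plaque records a separate infection.

Stock history can distort growth comparisons when the inoculum delivers defective interfering particles to the same cells as intact virus. That can happen at MOIs of 0.01 or 0.1, and is why such growth curves need a lower dose alongside.

Here, 30 units among a million cells is an MOI of 0.00003. Even assuming ten interfering particles per infectious unit, only about 0.03% of founding cells would receive one. That cannot shrink plaques throughout a well, so no dose series is needed.

Proceed with the standard analysis. Confirm that overlay, confluence and fixation time matched. Measure all well-separated plaques with the strain labels hidden, average the diameters within each well, and compare strains with run as a blocking factor. Report the difference and its confidence interval as reduced spread in Vero cells, without assuming that it extends to other tissues.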